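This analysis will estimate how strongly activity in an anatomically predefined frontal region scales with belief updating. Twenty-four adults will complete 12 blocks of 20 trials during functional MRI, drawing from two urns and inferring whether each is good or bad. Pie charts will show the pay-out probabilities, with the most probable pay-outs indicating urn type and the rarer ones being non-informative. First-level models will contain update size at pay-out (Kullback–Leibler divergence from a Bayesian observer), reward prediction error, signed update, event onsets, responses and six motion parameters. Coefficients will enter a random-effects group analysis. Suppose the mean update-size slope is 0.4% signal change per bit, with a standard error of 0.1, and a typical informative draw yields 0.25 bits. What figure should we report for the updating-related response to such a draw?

The important design detail is that the common pay-outs carry the information about urn type. In many learning tasks, the rarest events also move beliefs the most, so a region that merely responds to surprise can appear to track updating. Since the model has no separate regressor for how improbable a pay-out was, it is worth asking whether that could explain this slope.

For surprise to create a positive slope, surprising draws would have to produce the larger updates. Here they produce the smallest. A rare pay-out is unexpected, but it favors neither urn type, so the Bayesian observer's belief stays put and the divergence is zero. The larger updates come from ordinary pay-outs, and the pie charts let participants see which these are. A region that simply responded more to rare events would therefore tend to show a negative slope. Any such response here would make our estimate conservative and could not account for the positive effect. Responses to better or worse pay-outs, and to the direction of the belief change, have their own regressors.

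We will therefore read the slope as updating-related and scale it directly. A typical informative draw gives 0.4% per bit × 0.25 bits = 0.10% signal change, relative to a draw producing no update with the other regressors held constant. The standard error scales in the same way, giving 0.1 × 0.25 = 0.025 percentage points. With 24 participants, t(23) = 4.0, and the critical value of about 2.07 gives a margin of roughly 0.05 percentage points. Because the region was defined anatomically in advance, the estimate is not inflated by selecting responsive voxels.

We will report an updating-related response of 0.10% signal change per typical informative draw, with a 95% confidence interval of approximately 0.05% to 0.15%.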